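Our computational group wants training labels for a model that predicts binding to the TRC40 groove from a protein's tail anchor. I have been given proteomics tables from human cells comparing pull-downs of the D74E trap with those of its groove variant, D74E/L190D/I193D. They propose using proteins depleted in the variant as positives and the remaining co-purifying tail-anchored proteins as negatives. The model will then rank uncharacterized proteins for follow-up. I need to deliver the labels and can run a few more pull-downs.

I should leave the retained proteins unlabeled until I have tested them against D74E/L190K/I193K. The aspartate variant may have a groove with altered selectivity, since it loses ordinary clients but keeps or enriches golgins with a central transmembrane histidine. If I call those negatives, the model could learn that histidine prevents groove binding and push similar clients to the bottom of the ranking. Cross-validation would not reveal this, because the held-out labels would share the error.

Here is the order of work.

1. I will record each segment's mean Kyte–Doolittle hydropathy and any central histidine. Hydropathy around 2.05 or higher favors trapping, imperfectly, while histidine flags likely retention. I will not extend that flag to lysine or arginine, which are untested.
2. I will run empty vector, wild type, D74E and both groove variants together, immunoprecipitating from ultracentrifuged cytosol with no detergent or crosslinker.
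3. I will normalize clients to bait and calculate changes from D74E in both directions. Even a real client may drop only about twofold by mass spectrometry, so borderline cases need blots.
4. Proteins lost with aspartates become positives. Those kept with aspartates but lost with lysines become provisional positives, marked as charge-sensitive. Those kept with both go into a separate class for a possible other binding mode, and stay out of training for now.
5. I will check representatives by immunofluorescence, looking for a diffuse pool with the trap that washes out with digitonin.
6. I will keep any TRC40 and WRB depletion results in their own column. Backup routes must not decide a binding label, since Sec61β localizes without the pathway but needs the groove for trapping.

My handover note must say that the histidine pattern rests on a few related golgins and that its mechanism is unproven. Before anyone treats that feature as causal, I should replace the residue and repeat the pull-down.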